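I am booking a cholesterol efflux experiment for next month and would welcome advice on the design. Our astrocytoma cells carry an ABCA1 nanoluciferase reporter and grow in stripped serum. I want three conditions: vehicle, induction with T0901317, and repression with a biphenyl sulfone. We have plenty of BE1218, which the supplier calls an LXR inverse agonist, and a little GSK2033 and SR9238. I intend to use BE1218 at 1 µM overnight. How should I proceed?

Your whole repression arm rests on BE1218, which can raise ABCA1 reporter activity in astrocytoma cells. It behaves there as a partial agonist, while GSK2033 and SR9238 suppress the reporter. Close analogues favour different coregulator complexes, so a shared label and scaffold cannot settle direction. The evidence for BE1218 is thin and conflicts with earlier reports, which makes a pilot essential.

Titrate all three for 24 hours in your medium, alongside vehicle and a T0901317 curve. Start at or below 1 µM, since SR9238 can activate nanoluciferase spuriously above that. Express each response as 100 × (compound − vehicle)/(T0901317 maximum − vehicle). Choose for repression only a ligand that scores clearly below zero at the intended dose. If BE1218 scores between vehicle and T0901317, keep it as an intermediate induction condition.

For corroboration, measure SRC1 recruitment to both LXR isoforms by TR-FRET, giving more weight to LXRβ. Take efficacy from the cells, because full recruitment can accompany partial induction. Confirm endogenous ABCA1 transcripts and viability before starting the efflux work.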